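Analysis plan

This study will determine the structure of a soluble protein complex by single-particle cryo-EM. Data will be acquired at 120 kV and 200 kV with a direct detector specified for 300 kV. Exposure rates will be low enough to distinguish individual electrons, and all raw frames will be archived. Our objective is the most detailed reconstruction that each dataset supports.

Events will be extracted as connected pixels after gain correction and thresholding. Small events will receive sub-pixel centroids. Each large event will contribute 1/N to all N pixels it covers.

We will avoid centroids for large events because faint peripheral charge, probably backscattered, shifts them from the entry point. Peak pixels are more reliable at 120 kV, but even spreading should outperform both by reducing high-frequency noise.

Large will provisionally mean at least five pixels. As that boundary and ranking may not transfer between detector models, we will reconstruct each size using equal event numbers and the same particles and alignments. The boundary will go where half-map Fourier shell correlation (FSC) drops steeply, and all three placements will be compared above it.

The primary outcome will be SNR = 2FSC/(1 − FSC), relative to centroid-only counting, with all events included and alignments frozen. We anticipate roughly a fifth more at half Nyquist at 120 kV, and less at 200 kV. Final maps will be recomputed from motion correction onward to capture improvements in alignment.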